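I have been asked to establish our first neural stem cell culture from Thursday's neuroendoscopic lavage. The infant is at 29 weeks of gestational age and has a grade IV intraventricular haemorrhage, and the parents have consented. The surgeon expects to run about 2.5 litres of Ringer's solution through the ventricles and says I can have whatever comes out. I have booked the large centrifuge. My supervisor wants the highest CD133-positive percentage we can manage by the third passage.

My instinct was to harvest every litre, but my target is a percentage, and extra volume does not help if it grows the wrong cells. The bloody cerebrospinal fluid already standing in the ventricles should give around 60% CD133-positive cells. Lavage tends to give less than half that, even after three passages in stem cell medium. I cannot count on expansion to repair a poor start.

The crucial job is therefore to phone the surgeon. I need a 50 mL syringe on the outflow channel, drawn with minimal suction before any Ringer's enters, then capped and labelled as the first draw.

I will spin that sample by itself at 370 × g for 10 minutes, leave the red cells in, and plate on Matrigel in neural medium containing EGF, FGF2 and LIF. The first medium change is due at 24–48 hours.

Some lavage can go into a separate backup flask. This preference rests on few infants and its cause is unproven, so I will stain both cultures at passage 3 to see whether it holds here.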